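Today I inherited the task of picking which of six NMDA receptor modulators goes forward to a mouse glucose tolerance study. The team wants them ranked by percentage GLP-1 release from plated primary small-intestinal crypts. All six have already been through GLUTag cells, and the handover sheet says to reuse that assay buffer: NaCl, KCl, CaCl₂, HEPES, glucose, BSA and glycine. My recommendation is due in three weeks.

There is no magnesium in that buffer. Its absence unblocks the receptor and suits GLUTag cells, but plated crypts can come off rapidly despite the calcium. Lost cells shrink the lysate, so my winner could simply be whichever compound's wells shed most. I will restore 1.2 mM MgCl₂ throughout washing and dosing. Since nobody has established a safe threshold, dosing in less must wait for a full-length dummy run showing unchanged crypt counts, LDH leakage and control secretion. Before ranking anything, I will check each well's attachment and total GLP-1.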